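To time a chloride channel's fast gate, electrophysiologists use a mutant whose second, slower gate supposedly stays open. That gate still shuts frequently, and its brief closures pass for fast ones, lowering the apparent opening rate. In general, a suppressed process may retain enough activity to distort any measurement that assumes it absent.

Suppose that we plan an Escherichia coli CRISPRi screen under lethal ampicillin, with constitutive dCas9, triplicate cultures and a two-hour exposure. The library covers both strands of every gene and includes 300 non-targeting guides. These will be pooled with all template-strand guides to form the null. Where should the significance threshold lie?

Like the slow gate, template-strand repression is being counted as zero when it is only reduced. Ribosomal genes are sensitive enough to register the remainder. In Staphylococcus aureus the result is antibiotic protection, which in E. coli is a prediction to test. Such a shift would raise and widen the null, hiding protective hits.

The channel's stray closures are simply discarded, but these guides are valuable partial loss-of-function alleles. Set the threshold using non-targeting guides alone, with Mann-Whitney tests corrected for multiple testing. Where an essential gene's strong guides drop out before treatment, score its template-strand guides separately. Plot those scores by functional class, look for a positive ribosomal shift, and confirm any protection by absolute colony counts.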